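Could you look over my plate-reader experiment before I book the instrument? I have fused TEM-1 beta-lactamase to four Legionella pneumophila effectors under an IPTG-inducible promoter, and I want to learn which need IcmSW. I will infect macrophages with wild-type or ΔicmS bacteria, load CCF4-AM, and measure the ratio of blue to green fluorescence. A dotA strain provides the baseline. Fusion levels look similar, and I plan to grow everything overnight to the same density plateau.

The density plateau is what concerns me, given that one strain lacks IcmS. As that mutant enters stationary phase, ClpAP destroys its DotL, the coupling protein of the Dot/Icm system. Your equally dense wild type is spared. Less beta-lactamase could therefore reach the macrophages whether or not its effector partner needs the adaptors.

First, sample both strains hourly along a growth curve and blot equal cell amounts for DotL. Identify a late exponential point where the bands still match. For the assay, add IPTG in early exponential phase, allowing about 2.5 hours before that point. Treat this duration as a starting value and confirm comparable fusion levels. Then harvest, wash, and infect with equal numbers. You need not wait for motility, because growing bacteria already have a working apparatus and IPTG supplies the cargo.

Put RalF and SdeA fusions on the same plate. After baseline correction, independent RalF should look alike in both strains, while dependent SdeA should fall sharply. If RalF also falls despite equal expression, move the harvest earlier before classifying your four effectors.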